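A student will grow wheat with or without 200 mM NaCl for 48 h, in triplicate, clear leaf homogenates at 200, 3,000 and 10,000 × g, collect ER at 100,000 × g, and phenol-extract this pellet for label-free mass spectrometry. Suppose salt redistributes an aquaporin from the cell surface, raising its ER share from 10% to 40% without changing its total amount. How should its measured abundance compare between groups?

I need to ask what the mass spectrometer sees, which is aquaporin peptides from everything in the pellet, whichever membrane carried them. If that pellet were pure ER, a shift from 10% to 40% would give about a fourfold increase.

But nothing in these spins selects for ER. The early steps remove debris and most nuclei, chloroplasts and mitochondria. Homogenisation breaks the plasma membrane into small vesicles, which largely remain suspended at 10,000 × g and sediment at 100,000 × g alongside ER, Golgi and tonoplast. This is a total microsomal pellet, containing both the compartment the aquaporin leaves and the one it enters.

Could unequal recovery rescue the difference? Suppose, for illustration, that plasma membrane is recovered only half as efficiently as ER. The control signal would be 10 + 45 = 55 and the salt signal 40 + 30 = 70, only about 1.3-fold higher. Approaching fourfold would require almost complete exclusion of plasma membrane. Stray thylakoid fragments would add background, but would matter much less.

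I therefore expect about the same measured abundance in both groups, a ratio near 1, just as if no redistribution had occurred. To see the movement, she should separate ER from plasma membrane by sucrose gradient or two-phase partitioning, check the fractions with BiP and plasma membrane H⁺-ATPase, and measure the aquaporin in each fraction and in total microsomes.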